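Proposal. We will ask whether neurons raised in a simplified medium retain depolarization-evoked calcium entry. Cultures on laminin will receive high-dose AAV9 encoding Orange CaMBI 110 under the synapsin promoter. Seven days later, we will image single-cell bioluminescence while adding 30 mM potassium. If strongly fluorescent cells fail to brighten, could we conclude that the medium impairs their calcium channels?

Review. The inference assumes that abundant reporter means abundant working reporter. Substances that associate with themselves can lose activity at high concentration, so a negative result obtained only there says little. Certain plant flavonols, for example, stop bacterial growth at moderate doses but allow it at higher ones, possibly because they clump.

A week of strong expression is your single high dose. You could blame the medium for silence that belongs to the sensor.

When overexpressed, Orange CaMBI 110 gathers into puncta. Those cells still fluoresce, but give little bioluminescence and no response to stimulation. Please move recording to day 4, because the admittedly sparse evidence points to widespread aggregation just a day later. Count punctate cells daily from day 3, and confirm that a sister dish in standard medium brightens with potassium. Then compare the media using only diffusely fluorescent cells, selected before anyone sees their responses, and state the fraction rejected in each group.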